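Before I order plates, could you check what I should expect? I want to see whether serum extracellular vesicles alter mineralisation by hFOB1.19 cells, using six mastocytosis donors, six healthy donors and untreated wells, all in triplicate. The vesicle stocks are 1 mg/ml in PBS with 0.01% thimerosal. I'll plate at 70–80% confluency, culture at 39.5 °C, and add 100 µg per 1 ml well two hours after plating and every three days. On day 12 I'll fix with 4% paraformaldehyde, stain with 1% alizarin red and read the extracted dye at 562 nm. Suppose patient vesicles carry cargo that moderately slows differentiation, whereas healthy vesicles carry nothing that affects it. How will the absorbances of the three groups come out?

Let's follow one cell. Two hours after plating, it is still spreading and adjusting to 39.5 °C when the vesicles arrive. To deliver 100 µg from a 1 mg/ml stock we add 100 µl, so a tenth of its medium is now stock buffer. That much PBS is a minor dilution of nutrients, but it also brings thimerosal to 0.001%, which is 10 µg/ml, or about 25 µM.

Within minutes, ethylmercury from the thimerosal starts binding the cell's thiols. Over the following hours, glutathione falls, calcium regulation falters and mitochondria fail. Over the next day or two, the cell will probably round up and detach. Any surviving neighbours are dosed again on days 3, 6 and 9, and because 39.5 °C largely stops hFOB1.19 proliferation, they cannot refill the gaps.

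Could the dose be tolerable? Serum proteins will bind some of the mercury, but prolonged exposure to low micromolar thimerosal commonly kills cultured cells even with serum present. We would need roughly tenfold protection or more, sustained for twelve days, and that is unlikely. By fixation, there will be few living osteoblasts in which a moderate cargo effect could show. Alizarin red may pick up a little calcium on dead debris, but that would not reflect differentiation.

So we should expect the untreated wells to read highest, provided the medium supports mineralisation, with the healthy and patient groups both near background and about equal. It would look as though all serum vesicles block mineralisation, and the real patient effect would be hidden. Before ordering plates, we should make preservative-free stocks, or clean these up by size exclusion, and include a matched buffer control and a viability check at 24–48 hours. With the thimerosal gone, we would expect healthy to match untreated and patient to be moderately lower.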